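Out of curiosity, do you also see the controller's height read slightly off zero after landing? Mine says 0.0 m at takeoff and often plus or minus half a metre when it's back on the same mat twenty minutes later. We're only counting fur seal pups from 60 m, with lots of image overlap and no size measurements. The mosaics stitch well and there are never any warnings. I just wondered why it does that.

Yes, that's normal, and half a metre after twenty minutes is nothing to worry about. The controller's height comes mainly from a barometer in the aircraft, which calls the pressure at takeoff zero and treats any later change as a climb or descent. Near sea level, half a metre is only about 0.06 hPa, so it takes very little to shift the reading.

Three everyday things contribute:

1. The air pressure changes while you fly. Falling pressure makes the aircraft read high when it returns to the mat, and rising pressure makes it read low, which is one reason you see both signs.

2. The sensor changes temperature as the electronics warm up and the airflow cools them, and its compensation isn't perfect.

3. Wind and rotor wash disturb the pressure around the aircraft, especially near the ground, so the number may settle a little once the motors stop.

At 60 m, half a metre changes your image footprint and pixel size by less than 1%, which makes no practical difference to overlap or to spotting pups. The zero resets for the next flight, so there is nothing to recalibrate or correct, and you can carry on surveying as you are.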